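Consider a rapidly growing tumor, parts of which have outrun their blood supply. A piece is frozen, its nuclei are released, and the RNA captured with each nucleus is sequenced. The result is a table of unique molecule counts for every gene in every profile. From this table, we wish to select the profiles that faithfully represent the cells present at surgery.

The standard filter rejects profiles above 5% mitochondrial RNA, wrongly assuming that only poor preparation raises this value. With M mitochondrial molecules and N others, the percentage is 100M/(M + N). Handling damage can increase M relative to N, but so can death within the tumor. The percentage therefore cannot distinguish them, and strict filtering may delete most malignant nuclei. It follows that we should cut loosely, provisionally near 50%, then cluster and decide on independent grounds. Retain mitochondria-rich clusters with recognizable lineages and evidence of death in adjacent sections, and reject unidentifiable, low-complexity ones.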